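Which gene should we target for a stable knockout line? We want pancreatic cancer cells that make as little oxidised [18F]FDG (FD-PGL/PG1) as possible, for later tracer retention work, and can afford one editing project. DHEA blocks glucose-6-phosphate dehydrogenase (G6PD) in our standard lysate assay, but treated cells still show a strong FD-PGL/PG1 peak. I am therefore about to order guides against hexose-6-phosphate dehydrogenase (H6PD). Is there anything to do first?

**Best answer:** Hold the order, because you have not excluded G6PD. A drug that blocks glucose-6-phosphate oxidation may move the fluorinated metabolite the opposite way. DHEA can boost both uptake and FD-PGL/PG1, and so can G6PDi-1, so switching drugs won't settle it. In the same cells, silencing G6PD can erase most of the peak while silencing H6PD leaves it nearly intact.

Try transient siRNA against each gene separately, with a scrambled control. Once blots of both proteins confirm depletion, at about 72 hours, add tracer for an hour in 1 g/L glucose. From radio-HPLC, calculate (lactone + acid area)/(total peak area), then multiply by uptake per cell. Buy guides for whichever knockdown lowers the product.

To understand your DHEA result, also run lysates on FDG-6-phosphate and glucose-6-phosphate side by side, with and without drug. Undetectable activity on the fluorinated substrate does not overrule a knockdown.

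The literature is small and mixed, and H6PD may affect uptake in some cells or media, so check under your own retention assay conditions.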